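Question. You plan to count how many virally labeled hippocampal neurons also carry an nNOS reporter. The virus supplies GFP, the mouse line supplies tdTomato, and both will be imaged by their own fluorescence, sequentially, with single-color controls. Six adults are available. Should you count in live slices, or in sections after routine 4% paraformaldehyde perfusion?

Model answer. Bleed-through is the obvious concern, but sequential imaging and single-color controls cover it.

Cells would be classified after crosslinking, which can cover the site that a probe must bind and make a protein seem absent. When nNOS is detected with an antibody, 4% paraformaldehyde can make many expressing neurons look negative, probably for this reason.

That error requires a binding step, however, and this experiment has none. Both labels emit their own light, and both ordinarily remain visible after routine fixation.

Choose the fixed sections, which preserve anatomy and allow unhurried, systematic sampling. Perfuse with 4% as usual, and report for each mouse the percentage of GFP-positive somata that also contain tdTomato.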